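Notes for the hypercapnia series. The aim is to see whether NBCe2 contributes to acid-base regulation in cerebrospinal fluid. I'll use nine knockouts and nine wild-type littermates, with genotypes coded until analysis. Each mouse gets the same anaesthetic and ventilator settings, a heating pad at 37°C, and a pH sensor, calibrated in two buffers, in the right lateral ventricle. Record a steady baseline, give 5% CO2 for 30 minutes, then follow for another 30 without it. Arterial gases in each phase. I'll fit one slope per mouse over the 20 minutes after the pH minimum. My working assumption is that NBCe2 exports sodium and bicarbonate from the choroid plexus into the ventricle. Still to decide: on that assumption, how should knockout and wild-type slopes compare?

CO2 enters cerebrospinal fluid quickly, so I expect pH to fall in both groups within minutes. With ventilation fixed, recovery during continued CO2 mainly reflects rising bicarbonate, and losing an exporter should slow that.

Could sensor placement mislead me? Tissue contact or bleeding could shift readings, but to fake this result it would have to alter slopes differently by genotype. With coded mice, one insertion site and a steady baseline, that seems unlikely, and a constant offset leaves a slope unchanged.

I also need to watch the fitting window. If a mouse reaches its minimum more than ten minutes into exposure, the fit will include the rebound after CO2 stops. The main fall should be over sooner, but a flat knockout trace could have a late numerical minimum. I would take the end of the initial fall as the minimum and keep the fit within the exposure, using the arterial gases to confirm comparable CO2.

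On my assumption, wild types should show a positive recovery slope and knockouts a shallower one, possibly near zero. Other transporters may preserve some recovery, so I can predict the direction but not the size of the difference.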